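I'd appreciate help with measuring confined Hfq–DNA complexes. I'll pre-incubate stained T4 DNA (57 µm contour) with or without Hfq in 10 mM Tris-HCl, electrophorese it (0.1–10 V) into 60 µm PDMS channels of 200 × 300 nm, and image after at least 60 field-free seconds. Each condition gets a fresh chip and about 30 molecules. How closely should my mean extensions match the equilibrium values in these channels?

Let's sketch a molecule entering the channel. The field can stretch or compress it, so we need to compare its relaxation time with our 60-second wait. In a 200 × 300 nm channel at this ionic strength, we expect bare T4 DNA to extend roughly 10 to 20 µm, comfortably inside the channel. Its confinement spring, working against viscous drag, gives a relaxation time of roughly one to several seconds. Even taking ten seconds, we retain only about 0.25% of the initial distortion. For a 50% overstretch to leave a 5% error, relaxation would have to take about 26 seconds.

Could Hfq bridges lock in the loading shape? They could slow rearrangement, but binding has already developed during pre-incubation, and the contacts are reversible. We would need roughly a tenfold slowdown, and nothing described points to one. Comparing early and late frames in our recordings would reveal any continuing drift.

We should therefore expect the means to match equilibrium values to within measurement precision, with negligible loading bias. If molecules vary by roughly 10 to 20%, thirty give a standard error of about 2 to 4%, with optical resolution mattering more for very compact complexes. We can keep the 60-second wait and measure intact molecules lying clear of the channel ends.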